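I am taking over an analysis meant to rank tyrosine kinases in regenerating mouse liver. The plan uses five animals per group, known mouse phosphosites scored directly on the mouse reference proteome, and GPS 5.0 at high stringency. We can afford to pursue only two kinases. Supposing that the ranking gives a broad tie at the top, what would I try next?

Faulty mapping from human sites would be the usual suspect, but we are scoring mouse sequences directly.

What catches my attention is that we keep only the peak of each ranking and expect the peaks to differ. Where predictors have their favourites in common, the information that separates them sits further down, and a demanding threshold throws it out.

In human data, GPS 5.0 tyrosine sets grow more similar between false-positive rates of 15% and 4%, with distant kinases becoming linked. Bias towards well-characterised sites may explain it. For mouse I have only a suspicion, but if it holds, tightening further could preserve the tie and leave our two picks arbitrary.

My next move would be to measure this on mouse sites. I would export low, medium and high stringency sets, and count the kinases whose intersection with another is half their union or more. A count that climbs with stringency would confirm the reversal. I would then drop the most widely assigned sites to see whether overlap falls, and check whether those sites appear in unusually many databases. Finally, I would rerank at whichever cutoff best separates the sets while covering enough of our data.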